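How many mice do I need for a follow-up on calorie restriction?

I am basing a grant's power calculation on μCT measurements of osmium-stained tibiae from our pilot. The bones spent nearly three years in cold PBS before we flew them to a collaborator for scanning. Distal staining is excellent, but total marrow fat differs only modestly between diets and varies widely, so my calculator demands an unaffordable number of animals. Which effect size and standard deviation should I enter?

Best answer: Go back to the images before entering either. After such storage and travel, some tibiae may have ruptured proximally and lost marrow. They read as lean, which can shrink your difference and inflate your variance. Distal fat is spared, so excellent staining there proves nothing about the total.

Hide the diet labels, adjust contrast until the faint cortex appears, and score every bone as intact or ruptured. You are looking for a split wall with absent or escaping marrow. Count ruptures per group, then compare the two classes within each sex and diet. Leakage predicts lower proximal and total fat with similar distal fat.

Recalculate the difference, d, and pooled standard deviation, s, from intact bones only. For 80% power at a two-sided 5% level, you need roughly 16 × s² / d² mice per group. Try a range of inputs if few bones remain. If a group has none, its totals are only lower bounds and cannot anchor the calculation.

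Neither storage nor flying is a proven cause, but plan to scan the new bones promptly, before any shipping.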